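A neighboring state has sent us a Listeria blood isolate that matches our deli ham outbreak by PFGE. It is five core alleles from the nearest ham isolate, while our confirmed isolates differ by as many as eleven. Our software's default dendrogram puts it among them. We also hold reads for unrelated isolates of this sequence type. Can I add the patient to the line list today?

List the patient as under investigation. Unrelated producers can share a lineage, so an outsider can sit closer than your own members do. Cutoffs may then include it, as may UPGMA, which assumes equal rates.

Rebuild the tree by neighbor joining, using assembly-based calls or their combination with assembly-free calls. Include unrelated PFGE matches, and root on a same-type isolate with another pattern. See whether the patient falls inside the clade of ham isolates and linked cases. That tree can also err, so require whole-genome MLST or SNP confirmation and review exposures.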